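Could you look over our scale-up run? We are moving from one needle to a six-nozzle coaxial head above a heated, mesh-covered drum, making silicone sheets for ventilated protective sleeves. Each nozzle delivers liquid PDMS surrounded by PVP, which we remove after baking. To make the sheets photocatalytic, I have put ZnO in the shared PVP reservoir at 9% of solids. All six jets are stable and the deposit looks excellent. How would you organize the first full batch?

Refill the reservoir with particle-free PVP, and attach the ZnO after the sheets have been baked and washed. Your new head still puts particles beside uncured silicone, which can leave a virtually airtight skin when the PVP comes off, even if barely 1 wt% ZnO stays behind. The deposit looks good because the PVP supports it.

Run the drum at 100 °C, cure for 24 hours at the same temperature, and give each sheet three ethanol rinses. Keeping it on its mesh, lay it in a tray of isopropanol with 0.1–0.35 mg/mL ZnO. Supply 4–14% of the silicone's weight, dividing that amount by the concentration to find the fill volume. Deliver 5 mW/cm² at 365 nm across the tray for two hours, then rinse and dry.

Before committing the full batch, inspect finished pieces from across the drum for fusion and compare their airflow with several untreated sheets. Only then test photocatalysis, which can look good even on sealed material. Settle on the lightest loading that performs adequately against an irradiated blank.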